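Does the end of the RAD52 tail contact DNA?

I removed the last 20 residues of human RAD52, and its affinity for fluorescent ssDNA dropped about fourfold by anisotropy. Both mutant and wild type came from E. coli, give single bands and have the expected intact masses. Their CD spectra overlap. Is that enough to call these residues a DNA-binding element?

Best answer: Not yet. RAD52 can assemble into open and closed rings, and none of your controls distinguishes them. Closed rings can bind ssDNA around ten times more weakly, and trimming the tail can favor them, which could explain your whole effect.

Run both proteins on Resource S (25 mM HEPES pH 7.0, reductant, 0.2–0.6 M NaCl). Open rings should elute first, but verify this by electron microscopy, since findings vary among labs and you may have only closed rings. Then repeat the titration with matching forms, preferably open. If the difference vanishes, those residues probably control ring opening.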